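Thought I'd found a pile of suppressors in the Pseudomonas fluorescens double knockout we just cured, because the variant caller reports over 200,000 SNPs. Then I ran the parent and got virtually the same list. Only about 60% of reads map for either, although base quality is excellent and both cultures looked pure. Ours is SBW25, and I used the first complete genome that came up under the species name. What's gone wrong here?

You've almost certainly mapped to the wrong strain. Genomes labelled P. fluorescens are diverse enough to be different species, which explains both the poor mapping and the shared SNPs.

Check your FASTA header, download the SBW25 assembly with its annotation, and rerun both samples, for example in breseq. Expect well over 95% mapping and few variants. Those unique to the knockout may be incidental, so before calling one a suppressor, check whether restoring the intact gene impairs growth. Include the cured plasmid as an extra reference to confirm its loss, and check that both deletions lack coverage.

If mapping stays poor, assemble the parent's reads and compare them with SBW25 by average nucleotide identity, which should be nearly 100%. A much lower value means a strain mix-up, while an oversized assembly suggests contamination. You're unlikely to need new sequencing.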